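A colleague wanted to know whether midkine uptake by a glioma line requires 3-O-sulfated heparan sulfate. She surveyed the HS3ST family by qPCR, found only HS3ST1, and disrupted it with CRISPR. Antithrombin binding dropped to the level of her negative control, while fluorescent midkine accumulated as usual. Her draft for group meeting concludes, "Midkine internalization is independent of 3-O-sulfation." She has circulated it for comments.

Deleting the one detectable isoform and confirming with antithrombin is the customary approach, and its flaw is that both checks can overlook the same material. A negative qPCR does not establish that an enzyme's products are absent, and antithrombin sees only some 3-O-sulfated motifs. A knockout can pass both checks while keeping something like three-quarters of its measurable 3-O-sulfated material. That estimate has little evidence behind it, and the remainder's source is unknown, so she needs her own number.

She should treat roughly four million parental cells and as many edited cells with protease, spike in a carbon-13 recovery standard, isolate the heparan sulfate by anion exchange, and desalt. Carbon-13 oligosaccharide standards for several 3-O-sulfated motifs go in before digestion with heparin lyases I and II, and labeled disaccharide standards go in afterward. After tagging with 2-aminoacridone, she should measure both disaccharides and tetrasaccharides by LC-MS/MS. A routine disaccharide run would miss the many 3-O-sulfated sites that resist complete cleavage.

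Each amount equals the native peak area divided by the standard's area, times the amount of standard. She should compare the genotypes species by species and in total, verify recovery, and look for changes in N-, 2-O- and 6-O-sulfation. Anything her panel omits stays unmeasured.

The most important revision needs no instrument. Her conclusion should read, "Midkine uptake does not require HS3ST1-dependent, antithrombin-binding heparan sulfate. Other 3-O-sulfated structures remain untested."

To go further, she can check that heparinase reduces uptake, then compare matched oligosaccharides with and without one 3-O-sulfate in binding and uptake competition, allowing that a preference may reflect charge. Blocking with antithrombin would repeat the original blind spot. Any knockout effect she later finds needs rescue with active enzyme alongside a catalytically dead control.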